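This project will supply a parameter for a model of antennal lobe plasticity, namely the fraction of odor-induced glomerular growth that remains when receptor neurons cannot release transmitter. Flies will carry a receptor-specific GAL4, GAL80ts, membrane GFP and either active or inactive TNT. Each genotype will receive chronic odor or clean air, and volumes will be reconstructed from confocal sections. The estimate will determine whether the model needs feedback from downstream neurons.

A quick estimate from young flies left at 30°C for a week or longer could build toxin injury into the model as feedback. TNT can damage the axons that define the measured volume, thereby masking growth. Only the active form silences or damages, so no comparison with the inactive form can correct this afterward. We will therefore limit exposure before collecting data.

1. **Schedule.** Animals will remain at 17°C through development and about eight days of adult life, which makes them less sensitive to TNT. All four groups will then spend four days at 27.5°C, where less toxin is made than at 30°C, while receiving odor or air. Dissection will fall near day 12.
2. **Axon integrity.** Support for these values is limited to one receptor class, and some damage may remain. We will pilot neighboring ages, temperatures and durations, with a blinded observer recording beading, fragmentation and axon loss ahead of segmentation. Signs of injury will prompt a later, cooler or briefer shift.
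3. **Silencing.** Projection neuron imaging will test whether odor responses are blocked. The least intense condition that stops output will be fixed for the main experiment, and it will not be extended without revalidation.
4. **Estimation.** Every volume will be divided by the air-group median for the same genotype. Growth, G, is the median normalized volume under odor minus one. The parameter is G(active) / G(inactive), with a bootstrap interval, and will be calculated only if controls clearly grow. It may exceed one. Baseline effects will be assessed separately from raw air-group volumes.
5. **Interpretation.** The estimate will enter the model only after the integrity and silencing checks pass. It will represent TNT-sensitive release, potentially including neuropeptides as well as acetylcholine, and will not be applied to plasticity restricted to newly emerged adults.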